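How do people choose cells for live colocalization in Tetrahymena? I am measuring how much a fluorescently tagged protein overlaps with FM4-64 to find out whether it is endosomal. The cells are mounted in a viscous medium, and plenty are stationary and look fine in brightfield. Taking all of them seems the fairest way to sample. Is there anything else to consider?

Yes, look at the dye before accepting a cell. Some immobilized Tetrahymena acquire what appear to be multivesicular phagosomes, possibly through stress. FM4-64 builds up in them, so part of your supposed endosome signal comes from another compartment. The longer cells sit under the coverslip, the more are affected, particularly if your medium is polyethylene oxide.

Spend one slide learning to recognize them. They are phagosome-sized, stained, and contain smaller vesicles, and you need to tell them from regular food vacuoles and the usual endosome clumps at the posterior. Decide on your cutoff then, and note when they become frequent so you can retire later slides sooner.

For the real data, scan through each cell's depth and keep it only if it has few or none. Selection stays fair if you hide the protein channel and tally every rejection.

In principle, the bodies depress overlap if they lack your protein and can raise it if they contain it. That error has not been quantified, so graph overlap and rejections against minutes since mounting to check for drift.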